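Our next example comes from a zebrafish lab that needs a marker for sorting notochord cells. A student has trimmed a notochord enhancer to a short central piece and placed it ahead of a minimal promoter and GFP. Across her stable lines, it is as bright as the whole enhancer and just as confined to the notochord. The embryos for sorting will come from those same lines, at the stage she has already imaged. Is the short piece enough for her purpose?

Yes, it is. You would have reason to hesitate if she were using the trimmed piece to argue that the ends of the whole enhancer could be rewritten. A core that works alone can fall silent between substituted flanks, and a pattern that changed on trimming would be a particular warning. But look at which fish she will sort. They carry the very construct she tested, with the same neighboring DNA, and its strength and specificity are already established. She is predicting nothing about a new sequence context, so she can collect her embryos and sort as usual.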